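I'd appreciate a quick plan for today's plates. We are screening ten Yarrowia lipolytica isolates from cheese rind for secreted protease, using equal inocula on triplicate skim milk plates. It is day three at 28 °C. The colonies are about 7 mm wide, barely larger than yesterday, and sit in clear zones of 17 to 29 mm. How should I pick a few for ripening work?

Go ahead and read them today. Halos need extra development in the refrigerator when fast-spreading mycelium covers the clearing as it appears. Your colonies are hardly expanding and the zones reach well past them, so that step is unnecessary. Measure each colony and its clear zone, record both diameters, and take half their difference as the halo width. Average the triplicates and shortlist the isolates with clearly wider margins. Plates give only a rough order, so check your favorites with supernatant assays at cheese-ripening pH and temperature.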